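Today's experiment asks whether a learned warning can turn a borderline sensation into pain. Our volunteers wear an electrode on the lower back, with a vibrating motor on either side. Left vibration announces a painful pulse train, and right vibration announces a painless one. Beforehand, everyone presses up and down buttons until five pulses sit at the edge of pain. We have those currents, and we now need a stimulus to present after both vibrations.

You might reuse the train they chose, but expect it to hurt considerably more at test. Even if they aim below threshold and you cut five pulses to three, something like three quarters of trials can be painful. A few rating points are enough to flip borderline answers. Lost control, unpredictability and sensitization are all plausible causes, but the evidence is limited, so estimate your correction locally.

Use a scale from −50 to +50, with zero as pain threshold. Have volunteers set five pulses to −5 or lower alongside a neutral vibration. Start with one pulse for painless trials, seven for painful trials and at most three for tests.

Now comes the essential step. Pilot with computer-delivered tests scattered among conditioning trials, aiming for about half rated above zero across cues. If you overshoot, try two pulses or −10. Neither fix is validated, so pilot again and check that seven pulses still hurt.

Recalibrate between blocks, but expect the bias to persist. Rising currents look like habituation, yet ratings can climb with them. Finally, measure learning as each person's difference between cues.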